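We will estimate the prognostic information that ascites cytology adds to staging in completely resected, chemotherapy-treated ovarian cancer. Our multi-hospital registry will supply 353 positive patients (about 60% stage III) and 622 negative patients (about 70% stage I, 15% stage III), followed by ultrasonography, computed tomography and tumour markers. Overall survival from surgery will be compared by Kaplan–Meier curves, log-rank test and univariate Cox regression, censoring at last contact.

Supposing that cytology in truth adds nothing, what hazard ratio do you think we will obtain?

If cytology adds nothing, I expect equal survival within each stage. The planned analysis pools stages, though, and stage III is four times as common among positive patients. I need to see how large a difference that alone produces.

As rough assumptions, I take five-year survival to be 90% in stage I, 78% in stage II and 50% in stage III. I will fill in the positive group as 30% stage I, 10% stage II and 60% stage III, and the negative group as 70%, 15% and 15%. Their five-year survivals then come to about 65% and 82%. The corresponding cumulative hazards are about 0.43 and 0.20, a ratio of roughly 2.2 with no contribution from cytology.

Would chance obscure this? With about five years of follow-up, I would expect around 125 deaths among positive patients and 110 among negative patients. That gives a standard error near 0.13 for the log hazard ratio and a 95% interval of roughly 1.7 to 2.9, so the difference would look convincing. The ratio would drift down with longer follow-up as stage III patients die, and imbalances in histology or ascites volume could shift it further, but neither is likely to erase so large a stage effect.

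I therefore expect a hazard ratio of about 2, plausibly 1.7 to 3, with clearly separated Kaplan–Meier curves and a log-rank P value probably below 0.001, even though cytology adds nothing. To measure added information, I would stratify the Cox model by stage, adjust for age, histology, grade and ascites volume, and compare models with and without cytology. Stage I substage should be coded without cytology, since a positive result itself assigns stage IC. Under your supposition, that adjusted hazard ratio should be near 1.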